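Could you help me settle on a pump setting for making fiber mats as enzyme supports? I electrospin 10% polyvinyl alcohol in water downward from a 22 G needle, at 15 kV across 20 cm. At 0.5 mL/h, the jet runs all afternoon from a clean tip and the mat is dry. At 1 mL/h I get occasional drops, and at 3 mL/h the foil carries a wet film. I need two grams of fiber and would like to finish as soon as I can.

The usual approach is to stop raising the feed once spinning deteriorates, and its flaw is that it can miss a second stable range. Ethyl cellulose in aqueous ethanol clogs at slow feeds and worsens near 10 mL/h, yet can spin steadily at 100–150 mL/h. Fast flow probably outruns drying at the tip, while ethanol loss in flight may precipitate the polymer early.

Your solvent, however, is water alone. There is no ethanol to escape and leave the polymer in a nonsolvent, so the jet has to solidify by drying. Your wet film means that you are supplying more water than can evaporate, and the ordinary ceiling applies.

Step from 0.5 to 0.9 mL/h in increments of 0.1, watching each setting for ten minutes. Keep the fastest one that gives a steady cone without drops, and confirm by microscopy that the fibers have not fused. Then dry and weigh a timed collection to schedule the job. Two grams takes about 20 mL of solution before losses, so allow several working days.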